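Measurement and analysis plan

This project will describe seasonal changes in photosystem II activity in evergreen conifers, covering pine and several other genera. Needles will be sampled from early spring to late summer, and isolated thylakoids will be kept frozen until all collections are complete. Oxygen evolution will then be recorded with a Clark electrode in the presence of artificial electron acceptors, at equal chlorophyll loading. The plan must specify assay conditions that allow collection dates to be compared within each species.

Purge every pine sample to zero oxygen with nitrogen, and test the other species with paired air and purged aliquots. Freeze-thawed conifer thylakoids can consume oxygen in the light despite acceptors. In air, this can bend summer traces downward and drive early-spring traces negative, and dark subtraction does not correct it.

For each purged run, we will bubble the buffer and acceptors to zero, add the thylakoids, and continue for about 8–10 seconds until the signal returns to zero. We will then stop the gas, seal, and illuminate for 60 seconds. All yields will be reported as net, because evolved oxygen may be consumed again.

The benefit is established in Scots pine and needs checking elsewhere. Pairs will cover every collection date, including the summer reference and the most stressed material, with acceptors in both aliquots and a few repeats. Lower, downturning or negative air traces will indicate interference.

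Outside pine, we will retain air only where all pairs match. If any date differs, we will purge every sample in that comparison.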